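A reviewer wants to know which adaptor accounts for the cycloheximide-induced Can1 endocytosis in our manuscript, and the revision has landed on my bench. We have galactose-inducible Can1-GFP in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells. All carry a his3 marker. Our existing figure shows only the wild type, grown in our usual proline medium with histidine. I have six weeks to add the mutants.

Simply extending the figure would probably give me a false negative, since cycloheximide on proline sends Can1 inside without needing Art1 or Bul1/2. The Bul requirement shows on ammonium, where the drug can still push TORC1 higher. So the essential change is to minimal medium, pH 6.1, containing 10 mm-free-of-supplement nitrogen only, meaning 10 mM ammonium sulfate and no amino acids.

That requires restoring HIS3 first. Histidine, like lysine, is a weak Can1 substrate and might mimic arginine in making the response look Art1-dependent.

Then I'll induce with galactose, add 3% glucose an hour before treatment, and give half of each culture 50 µg/mL cycloheximide for three hours. Two concentric ellipses per cell, just outside and inside the membrane, will give me the ratio of mean surface to mean internal intensity. I expect losing Bul1/2 to all but abolish its decline, and losing Art1 to matter little.

The proline behaviour rests on few data, so I'll run that medium alongside and report each separately. To show Bul dependence from proline, I would need ammonium stimulation in ypt6Δ strains.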